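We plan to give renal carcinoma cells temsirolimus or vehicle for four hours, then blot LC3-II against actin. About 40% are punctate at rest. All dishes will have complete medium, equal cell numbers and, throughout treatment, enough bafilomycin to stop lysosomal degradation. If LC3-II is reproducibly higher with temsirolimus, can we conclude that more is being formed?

**Best answer:** You are inferring a rate from an amount, which misleads when removal differs between samples. At some chromatin boundaries in flies, a histone variant taken to mark rapid replacement peaks where replacement is slow, possibly because it lingers. Likewise, in high-flux cells, an active mTOR inhibitor can lower LC3-II by hastening its destruction, concealing increased formation.

That requires working lysosomes, and your bafilomycin disables them in both groups. With no clearance for temsirolimus to accelerate, the difference reflects production.

So yes, run the blot as planned, divide LC3-II by actin, and compare drug with vehicle. Report a higher ratio as increased LC3-II formation over those four hours.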